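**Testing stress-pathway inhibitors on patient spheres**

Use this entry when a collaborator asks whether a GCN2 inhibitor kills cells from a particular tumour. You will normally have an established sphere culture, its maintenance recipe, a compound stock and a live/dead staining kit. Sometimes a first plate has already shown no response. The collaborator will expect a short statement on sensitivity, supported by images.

1. Allow about three days for compaction in rich medium. Spheres generate internal nutrient shortages, so added starvation is unnecessary.
2. **Wash out Y-27632, then test drug and vehicle both with and without it.** This routine supplement can suppress drug-induced core death entirely. Repeat any earlier negative this way before reporting resistance.
3. Inspect the vehicle wells for health, size and compaction, because withdrawal itself could alter them.
4. Stain at 72 hours and measure centres apart from edges, since death is expected centrally. Remove background using integrated density − (object area × mean background).
5. Judge each treatment against its matching vehicle. A response seen only without Y-27632 signals masking. Check this for each culture, as evidence is slight and other labs' experience varies.
6. Stain for cleaved caspase-3 to confirm apoptosis.
7. Record TP53 status and include a wild-type responder, because cells lacking functional TP53 may escape even after washout.
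8. If nothing dies, confirm that starvation-induced ATF4 is blocked, which shows the compound works. Regard glutamine restriction as exploratory, because it can yield either killing or protection by the inhibitor.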